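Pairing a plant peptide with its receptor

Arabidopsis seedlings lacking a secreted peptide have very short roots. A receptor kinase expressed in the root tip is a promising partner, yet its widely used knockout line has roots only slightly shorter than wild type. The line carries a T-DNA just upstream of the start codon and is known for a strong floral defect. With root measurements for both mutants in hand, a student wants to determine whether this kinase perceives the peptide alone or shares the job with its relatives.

The insertion lies outside the coding sequence, so the plant can still encode a complete kinase. Even weak transcription may provide enough for nearly normal root growth. The floral defect does not settle the matter, because flowers may need more protein or express the allele differently. Crossing this line to mutants of related kinases would take months and give an ambiguous answer, since a partial allele can be enhanced by defects in the same pathway or a parallel one. The priority is to measure roots that demonstrably lack the protein.

1. Confirm the insertion site and identify which transcripts could still encode a working kinase.

2. Blot root extracts at the age when length is measured. Include wild type and, if one exists, a confirmed null to identify nonspecific bands. Check where the antibody binds, because one against the C terminus misses N-terminal fragments. Transcript measurements cannot replace this test.

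3. If any doubt remains, obtain or make a deletion of the coding region, or disrupt an essential exon common to all isoforms. Verify protein loss even in a CRISPR line, since a frameshift can spare a shorter product. Do this before investing in any other gene.

4. Grow the verified null, the insertion line, the peptide null and wild type on the same plates. Record both the proportion of affected seedlings and their root lengths. Confirm the phenotype with an independent readout, such as a meristem marker, and exclude background mutations by complementation or a second null.

5. Choose the next experiment from that comparison. If the kinase null matches the peptide null, the original difference requires no redundant receptor. If its roots remain longer, test the relatives in double mutants made with the verified null.

A match supports a shared pathway. It does not demonstrate peptide binding or rule out a co-receptor.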